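A fungal geneticist naturally assumes that a strain with a repressible gene is normal until the repressor is added. However, rebuilding the gene's controls can already cause much of the defect, even when growth looks healthy. Shutting the gene down then adds little, and its role is underrated.

A materials tester similarly trusts uncoated steel as the blank for an antiviral coating. Yet a day of wet contact with steel can remove most of the recoverable virus of some kinds, as an inert plastic surface reveals. In both fields, much of the available change is spent before the treatment arrives.

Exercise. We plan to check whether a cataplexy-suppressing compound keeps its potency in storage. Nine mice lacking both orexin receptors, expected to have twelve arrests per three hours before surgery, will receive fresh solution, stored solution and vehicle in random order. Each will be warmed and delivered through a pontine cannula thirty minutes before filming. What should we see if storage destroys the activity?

Solution. The blank here involves considerable interference, which may itself quieten the behaviour. The vehicle-infused mouse stands where the unrepressed strain and bare steel stood, and the unoperated mouse is the equivalent of the plastic. Expect all three solutions to give similarly low counts. Fresh compound would seem ineffective against vehicle, and ruined stock could pass as equal to fresh.

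The particular fact to know is that pontine cannulation plus vehicle reduces arrests by about 95%, probably through stress. This rests on modest evidence, but plan for roughly 0.6 per session, with at least half of sessions blank. Such an assay can register large increases and scarcely any suppression. If the compound works systemically, compare the solutions intraperitoneally in unoperated mice, where saline leaves about twelve arrests. Otherwise, pilot remote infusion, which is untested, and confirm that vehicle counts recover before judging potency.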